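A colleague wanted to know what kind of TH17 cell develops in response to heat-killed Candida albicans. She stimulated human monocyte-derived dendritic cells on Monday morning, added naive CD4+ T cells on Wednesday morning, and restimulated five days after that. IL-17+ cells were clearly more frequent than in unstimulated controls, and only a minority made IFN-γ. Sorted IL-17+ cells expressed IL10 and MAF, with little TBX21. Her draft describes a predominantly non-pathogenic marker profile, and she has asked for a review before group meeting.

Her reading is sound. The main thing a reviewer should look for in this assay is whether T cells arrived only a few hours after the fungus. Dendritic cells need many hours after dectin-1 engagement to activate TGF-β, and T cells that begin responding without it tend to make IFN-γ alongside IL-17. A same-day co-culture can therefore give the opposite phenotype, and would call for a longer priming arm and a rescue with active TGF-β1.

Monday morning to Wednesday morning is about 48 h, which allows for that delay. Her low co-production and her transcript data also agree with each other. She has no reason to repeat the experiment or add rescue wells to support this description.

She should finish the analysis as usual, showing for each donor the total IL-17+ frequency and the number of double-positive cells divided by all IL-17+ cells. Her slide can read, "Dendritic cells primed for 48 h with heat-killed C. albicans induced mainly IFN-γ-negative TH17 cells." She is right to say "marker profile," since these measurements cannot establish how the cells would behave in vivo.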